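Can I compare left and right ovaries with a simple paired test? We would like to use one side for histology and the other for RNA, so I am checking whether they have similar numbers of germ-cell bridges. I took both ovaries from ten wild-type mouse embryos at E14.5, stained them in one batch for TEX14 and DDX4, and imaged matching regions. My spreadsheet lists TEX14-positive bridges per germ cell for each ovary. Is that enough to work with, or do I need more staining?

That is enough, so run your paired test. TEX14 counts mislead when groups differ in bridge maturity, as when E12.5 ovaries, with only about half their bridges labeled, are compared with older ones. That comparison needs RacGAP to find the young bridges. Your pairs come from the same wild-type embryos at E14.5, when TEX14 marks about nine bridges in ten, so there is no age gap to distort the result. Calculate the left-minus-right difference for each embryo, and report the mean difference in TEX14-positive bridges per germ cell with its confidence interval.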